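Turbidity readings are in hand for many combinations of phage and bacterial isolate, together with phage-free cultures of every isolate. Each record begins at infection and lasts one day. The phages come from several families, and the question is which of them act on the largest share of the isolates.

An area under a growth curve reflects only what happens before integration ends, and some phages cause no drop in turbidity until the control has stopped growing.

Split the day at the control's plateau. Call the control's areas before and after it C₁ and C₂, and the infected culture's I₁ and I₂. The customary score uses only I₁/C₁, which is about 1 for both a resistant isolate and one that will lyse later. Telling them apart requires I₂, so use

R = (I₁ + I₂)/(C₁ + C₂),

which always spans 0–24 hours.

Imagine a control climbing steadily from almost nothing to OD 1 in six hours. Then C₁ = 3 and C₂ = 18. If delayed lysis halves the second area, R = 12/21, or 0.57, although the early ratio shows no effect.

Rank phages by the number of isolates with R under 0.8, a working threshold that must clear control scatter. Because R blends timing with depth of killing, list separately when the cumulative ratio first passes below 0.8. Verify hits on agar, and allow longer for slow hosts.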